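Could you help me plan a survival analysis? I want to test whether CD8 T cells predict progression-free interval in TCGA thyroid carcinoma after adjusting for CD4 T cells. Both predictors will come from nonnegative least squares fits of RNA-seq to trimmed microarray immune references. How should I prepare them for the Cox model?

Correlate the predictors first. In this setting they come out inversely related, probably because extreme tumor genes shift signal between similar references, and your hazard ratios would inherit any distortion.

At Pearson's r ≤ -0.3, collect each tumor's most expressed remaining signature gene, remove them all from every tumor and reference, and refit. Continue until r exceeds -0.3, confirming that subset markers remain. Report the removals and both correlations.

The procedure is usable but has no demonstrated accuracy benefit, and reaching the cutoff validates nothing. Check against staining for both subsets before claiming a CD8-specific effect.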